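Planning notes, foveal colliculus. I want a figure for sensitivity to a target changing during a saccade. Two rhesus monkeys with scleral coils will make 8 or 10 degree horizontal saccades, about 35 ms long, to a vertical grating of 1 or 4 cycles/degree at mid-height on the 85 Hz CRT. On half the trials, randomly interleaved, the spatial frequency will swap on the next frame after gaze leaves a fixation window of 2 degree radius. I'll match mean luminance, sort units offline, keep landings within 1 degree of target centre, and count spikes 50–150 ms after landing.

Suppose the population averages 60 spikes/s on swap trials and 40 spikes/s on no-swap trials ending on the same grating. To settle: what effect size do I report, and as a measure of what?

The first concern is whether the swap arrives after landing, when it would produce an ordinary visual transient. Gaze crosses the 2 degree boundary roughly 10–12 ms into the saccade. Waiting for the next frame adds 0–12 ms, and scanning to mid-height adds about 6 ms. With a millisecond or two for coil detection, the new grating appears roughly 17–32 ms into a 35 ms movement. An extra buffered frame would make many swaps late, but the stated next-frame timing keeps them in flight.

Late swaps do occur as the eye slows, and brief CRT flashes limit motion blur. However, a local change response, or unequal adaptation, requires the old grating to have reached the receptive field. Its last flash comes one frame earlier, at roughly 5–20 ms, when the target centre is still about 3 degrees or more from the fovea. For a compact target and small foveal fields, the neurons therefore directly receive essentially only the final grating in both conditions. Matching that grating and its luminance, restricting landings and interleaving trials leave little scope for ordinary visual differences to produce a 50% increase.

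The effect to report is 20 spikes/s, a 50% increase over no-swap trials, or a modulation index of 0.20 calculated as difference over sum. It measures the sensitivity of the postsaccadic foveal response to a change in spatial frequency across the saccade, meaning a mismatch between the peripheral preview and the grating seen on landing.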